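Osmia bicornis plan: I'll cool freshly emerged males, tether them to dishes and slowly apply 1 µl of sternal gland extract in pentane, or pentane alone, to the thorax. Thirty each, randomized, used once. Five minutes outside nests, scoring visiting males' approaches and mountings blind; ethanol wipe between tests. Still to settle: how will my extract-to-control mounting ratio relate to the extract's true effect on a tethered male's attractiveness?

Pentane could do two things besides carrying the extract: leave an odour and dissolve the male's own cuticular lipids. It boils at about 36 °C, so a microlitre should evaporate within roughly seconds to a minute, even from a cool, hairy thorax. Lipids dissolved by a slowly applied drop are redeposited nearby, since nothing is rinsed away, and most of the body is untouched. Both groups also receive the same volume. To distort the ratio seriously, pentane would have to nearly abolish mounting or alter the response to the extract specifically, and neither is likely from such a small, brief exposure.

Cooling and tethering reduce movement and may change how readily a male repels visitors. Both are shared across randomized groups, however, and a restrained male is the stated subject of the comparison. His own secretions likewise form part of the common baseline to which the extract is added.

The dish could retain extract or marks from visitors, and the ethanol used to clean it has its own odour. The dose is placed on the bee, though, so little should reach the dish, and wiping removes much of that. A thin ethanol film dries quickly outdoors. Carryover would need to approach an active dose to pull the ratio appreciably towards one, which is unlikely on a wiped, dry dish.

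The mounting ratio should therefore be a fair estimate of the effect of this dose on a tethered, freshly emerged male, with no substantial bias expected in either direction. A ratio of 0.5, for example, would mean that the extract roughly halves mounting relative to solvent alone. Approaches and mountings per approach will help show whether it acts at a distance or at close range. The plan can proceed as written.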